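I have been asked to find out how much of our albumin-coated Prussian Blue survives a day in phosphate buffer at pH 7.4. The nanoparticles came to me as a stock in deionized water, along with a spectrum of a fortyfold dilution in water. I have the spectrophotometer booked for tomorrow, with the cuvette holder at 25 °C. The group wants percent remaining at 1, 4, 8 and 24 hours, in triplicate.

First I need to decide what counts as 100%. The water spectrum is tempting, since the particles are stable there, but their absorption depends on pH. On going from mildly acidic water to pH 7.4, the band moves about 20 nm toward the blue and drops by roughly a fifth within seconds. Acid reverses this, so it is not decomposition, which takes hours. Dividing by the water value would make a sample that is 90% intact look about 72% intact. My reference has to be each sample itself, freshly mixed in buffer.

Here is my plan for tomorrow.

1. I will bring the buffer to 25 °C and blank on it without particles.
2. I will dilute the stock into that buffer, mix, and read within a minute. Starting the replicates one at a time gives each its own prompt reference.
3. I will use one wavelength all day, the peak in buffer, which a spare dilution should place near 685–690 nm.
4. I will take extra readings over the first few minutes. I expect only a slow decline, but if it is fast, I will extrapolate back to the mixing time.
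5. At each time point I will calculate percent remaining as 100 × A(buffer, time t) / A(buffer, time zero), with both values blank-corrected.
6. I will check the pH as I go, because drift alone can change the absorbance.

A water dilution can run alongside, purely as a stability control. I will not apply a flat 20% correction, since that figure comes from one formulation and ours may differ.

To check our batch, I can return a freshly mixed aliquot to the stock's pH and correct for the added volume. Recovery of the spectrum would support a reversible shift, while a shortfall would suggest real loss. I must avoid stopping near pH 5, where albumin-coated particles aggregate and scatter light. My report will say that absorbance is a proxy for intact material and cannot show damage from before mixing.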